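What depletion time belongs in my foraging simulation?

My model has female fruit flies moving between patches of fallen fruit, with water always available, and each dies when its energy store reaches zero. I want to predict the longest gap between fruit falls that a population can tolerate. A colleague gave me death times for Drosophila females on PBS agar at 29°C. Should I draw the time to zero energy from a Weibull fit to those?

Death times on PBS reflect the medium as well as the reserves, so any fit could understate your tolerable gap by days.

Ask your colleague to rerun the flies on 2% agar that retains the holidic diet's normal salts, trace metals and buffer but nothing else. Survival then stretches further, long enough to uncover late changes in lipid storage. Ten days is roughly the top of the range, so don't use it as a median. This rests on little evidence, so request parallel PBS vials. Fit the new curve, calling it depletion only if triglyceride and glycogen are spent near death.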